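Cells in poor condition may cease to display what a detection method requires. Tetramers, for example, are probes that identify T cells by binding their receptors. In tumours they can miss impaired cells that a cytokine test still detects, probably because stable binding needs more or stronger receptors. The general difficulty is that detectability varies with the condition being studied.

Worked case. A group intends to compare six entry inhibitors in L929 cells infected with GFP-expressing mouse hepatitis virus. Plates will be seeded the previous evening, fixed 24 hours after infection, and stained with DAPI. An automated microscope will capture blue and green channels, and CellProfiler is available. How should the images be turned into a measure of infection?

The obvious identifier sits inside cells that are being killed, and such identifiers tend to fail where harm is greatest. As tetramers overlook impaired T cells, GFP overlooks dying syncytia, some of which are attached but dark by 24 hours. A GFP-only score would call them uninfected, probably most often in vehicle wells, and so understate inhibition.

Unlike the T cells, these cells need no second assay, because fusion leaves a visible structure. Segment the DAPI-stained nuclei without discarding large clumps. Merge close neighbours using SplitOrMergeObjects, and filter the clusters by size. Adjust the settings until they recover hand-marked syncytia, dark ones included, and almost nothing in equally dense uninfected wells. Report these independently detected syncytia together with GFP area and cell number.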